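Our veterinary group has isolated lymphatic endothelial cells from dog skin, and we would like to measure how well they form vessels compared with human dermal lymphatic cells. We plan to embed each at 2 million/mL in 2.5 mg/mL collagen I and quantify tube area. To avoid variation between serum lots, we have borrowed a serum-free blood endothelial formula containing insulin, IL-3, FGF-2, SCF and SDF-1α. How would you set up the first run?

First make sure your human reference can form tubes. The borrowed formula gives those cells mainly solid strands that appear to fragment with time, so you could end up comparing two failures.

1. Divide the gels from each species between the formula alone and the formula plus four drugs: 100 µM IBMX, 10 µM forskolin, 10 µM tubacin and 10 µM SB239063.
2. Apply these media directly after 30 minutes of polymerization, so that the drugs counter regression throughout assembly.
3. Replenish them unchanged on day two, and fix on day three.
4. Look for lumens by confocal sectioning, using a CD31 antibody validated for each species, and quantify area in predetermined fields.

The treated human cells should produce hollow, branching networks within 48–72 hours, with no VEGF-C or phorbol ester added. That expectation rests on one group's imaging, and it is not established for canine cells. Your paired gels will show whether it carries over. If only the human cells succeed, the medium may simply not suit the dog cells, so avoid calling them poor vessel formers.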